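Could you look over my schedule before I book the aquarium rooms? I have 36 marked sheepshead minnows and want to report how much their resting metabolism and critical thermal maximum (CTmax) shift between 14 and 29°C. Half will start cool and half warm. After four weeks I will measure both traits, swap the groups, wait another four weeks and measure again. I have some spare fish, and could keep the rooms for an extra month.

Most people would split that month evenly and average both groups. However, warm history can persist, raising cold CTmax and lowering cold metabolism, while cold history apparently fades. Averaging only halves that bias.

Give the whole month to the fish moving from warm to cold, allowing eight weeks at 14°C. This precaution is untested and rests on one species, so check that readings plateau, using fresh spares with matching histories each time.

Then contrast the orders separately at each temperature, with confidence intervals. If only the cold readings disagree, estimate the mean shift from first-round data.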